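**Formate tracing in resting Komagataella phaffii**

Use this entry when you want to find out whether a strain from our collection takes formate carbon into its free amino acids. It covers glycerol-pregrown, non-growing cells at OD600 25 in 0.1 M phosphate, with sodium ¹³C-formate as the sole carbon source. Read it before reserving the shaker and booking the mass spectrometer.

1. **Schedule the harvest for 24 hours.** Label in these cells' free metabolites climbs and then declines, and topping up does not prevent this. By 72 hours the signal is weaker, so assimilation looks smaller than it was.
2. **Start with 30 mM sodium ¹³C-formate, and set up parallel flasks with unlabelled formate.** The parallel flasks show how much heavy isotope is naturally present.
3. **Assay formate at 7, 17 and 22 hours, restoring 30 mM each time.** This replaces what the cells have used. The timings are serviceable, though they have not been tested against others.
4. **Quench and extract on time, even if you expect little label.** The true maximum has not been mapped, but one day yields more than three.
5. **Read serine, glycine and aspartate against the controls.** Use the same three to assess any later sample. Methionine holds on to its label and gives false reassurance.

If someone proposes leaving the flasks over the weekend to build up signal, move the start to a day that allows a next-day harvest.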